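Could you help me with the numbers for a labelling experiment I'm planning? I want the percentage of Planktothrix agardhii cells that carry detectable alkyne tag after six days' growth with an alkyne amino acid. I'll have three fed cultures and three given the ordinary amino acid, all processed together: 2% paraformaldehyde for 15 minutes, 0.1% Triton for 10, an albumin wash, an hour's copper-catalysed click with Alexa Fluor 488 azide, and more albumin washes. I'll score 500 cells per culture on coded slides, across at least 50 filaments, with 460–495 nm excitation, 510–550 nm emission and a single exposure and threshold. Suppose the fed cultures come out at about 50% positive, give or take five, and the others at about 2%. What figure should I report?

Cyanobacterial pigments are an obvious possible source of false positives, but chlorophyll and phycocyanin emit mainly in the red, well outside 510–550 nm. Residual green autofluorescence and nonspecific dye binding are measured by the identically processed controls, which give only 2%. The analogue could stress cells and raise their green autofluorescence, but it would have to push nearly half of them over threshold to explain the result. That is unlikely in cultures growing normally, and a fed aliquot processed without copper would reveal it.

Reagent access is another consideration, because Planktothrix has an outer membrane and a substantial peptidoglycan wall. However, the azide is a small molecule of under about 1 kDa, and fixation, detergent and an hour's reaction give it a reasonable opportunity to enter. Some weakly tagged or poorly permeabilised cells may be missed. This limits any claim that the negative cells contain no tag, but the requested quantity is the fraction with detectable tag under this procedure.

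Neighbouring cells in a filament share ancestry and staining conditions, so 500 cells are not 500 independent observations. Even if each of 50 filaments were wholly positive or wholly negative, sampling error would be roughly seven percentage points per culture and four for the mean of three. The observed spread of about five is compatible with this, and clustering affects precision without shifting the expected percentage.

The figure to report is about 50% of cells with detectable alkyne labelling, give or take five percentage points across three cultures, alongside 2% in the controls. The report should state the threshold and whether the spread is a standard deviation or a range. Background correction gives (50 − 2)/(100 − 2), or about 49%, which makes no practical difference.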